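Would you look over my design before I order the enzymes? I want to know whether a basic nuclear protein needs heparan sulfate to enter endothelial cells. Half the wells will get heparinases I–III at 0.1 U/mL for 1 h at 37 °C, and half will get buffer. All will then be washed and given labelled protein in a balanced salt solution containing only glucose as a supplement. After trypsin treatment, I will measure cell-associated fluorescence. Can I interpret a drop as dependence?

Yes, you can. The interpretation gets difficult when soluble heparin is used as a competitor. In CHO cells at 37 °C, a little long-chain heparin increases one cationic protein's apparent uptake by as much as five times, while a lot shuts it down. Another cationic peptide is inhibited even by a little. Such experiments need a range of doses, because a failure to block can conceal real dependence.

Your protein meets washed cells in salts and glucose, with no added polysaccharide. You are changing the cell surface itself, which tests your question directly.

Keep the buffer, timing and washes the same for both groups. Include cells without labelled protein for background, and normalize fluorescence to viable cell number. As with any digestion, confirm that the enzymes worked, for example by staining spare wells for heparan sulfate. Then divide the treated signal by the buffer-only signal in each independent culture.

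Order the enzymes, run the design as written, and report a reproducible drop as evidence that uptake depends on heparan sulfate.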